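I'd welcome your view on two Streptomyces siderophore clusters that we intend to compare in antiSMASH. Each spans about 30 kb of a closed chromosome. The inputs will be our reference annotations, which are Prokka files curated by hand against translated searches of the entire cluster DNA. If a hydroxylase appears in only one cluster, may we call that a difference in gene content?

Most people would first ask whether the gene fell into an assembly gap, but closed chromosomes dispose of that.

Your comparison also rests on earlier decisions about what counts as a gene, and automatic decisions can shut out real but awkward cases. Default Prokka deletes a coding sequence that overlaps a predicted RNA, even a questionable tRNA on the other strand, and antiSMASH repeats the omission. With untouched Prokka output, I would suggest starting from bare DNA.

For that error to reach your table, though, the deletion must go unreviewed. Your files were curated against searches of the DNA itself, which reveal a conserved hydroxylase whether or not Prokka kept it. Use them as planned. You may report a difference in gene content, although its effect on the product would still need an experiment.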